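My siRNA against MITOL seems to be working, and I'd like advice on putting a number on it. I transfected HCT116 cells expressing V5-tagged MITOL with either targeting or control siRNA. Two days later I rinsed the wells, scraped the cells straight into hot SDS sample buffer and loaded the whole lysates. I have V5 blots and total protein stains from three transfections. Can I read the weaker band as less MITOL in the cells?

Bands like yours arise when SDS dissolves the whole cell, delivering MITOL from every compartment into one lane. A weak band can mislead in a mitochondrial pellet, because MITOL can escape into the supernatant during detergent-free fractionation. You denatured everything immediately and discarded no fraction, so your reading is sound and the buffer needs no p97 inhibitor.

Confirm that the signals are in the linear range, subtract background and normalize V5 to total protein. For each transfection, calculate knockdown as one minus the ratio of targeting to control signal, then report the mean and spread.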